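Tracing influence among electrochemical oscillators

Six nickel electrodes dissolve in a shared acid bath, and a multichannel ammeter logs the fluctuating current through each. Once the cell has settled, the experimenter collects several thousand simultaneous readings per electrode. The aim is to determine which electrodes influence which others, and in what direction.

Electrode kinetics are often nonlinear, which matters for linear measures such as partial directed coherence (PDC). Even a few nonlinear couplings can generate spurious links throughout the inferred network, and these can pass phase-randomised surrogate tests.

The PDC network should therefore be compared with one from partial mutual information on mixed embedding (PMIME). Choose a maximum lag spanning all plausible delays. For each target current, successively select the lagged variable contributing most conditional mutual information about its future, estimated by nearest neighbours, and stop when the contribution is insignificant. With I denoting mutual information, score each driver as

I(future; its selected lags | other selected lags)/I(future; all selected lags).

Nonzero scores define links. A much denser, strongly conflicting PDC network should be distrusted in full, and PMIME is preferable for nonlinear or chaotic dynamics. However, frequency-specific coupling can defeat PMIME, and cases that are also nonlinear should be reported as unresolved.

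Support for this practice is narrow, and laboratories' findings differ. Verify it on simulated networks of matching length and spectra, using linear, quadratic and band-limited couplings.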